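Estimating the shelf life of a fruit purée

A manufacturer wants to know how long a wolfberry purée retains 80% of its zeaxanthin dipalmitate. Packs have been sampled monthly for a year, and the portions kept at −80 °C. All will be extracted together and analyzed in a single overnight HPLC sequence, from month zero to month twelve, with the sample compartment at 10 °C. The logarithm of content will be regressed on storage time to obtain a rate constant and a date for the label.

The rate constant is meaningful only if the extracts remain unchanged in the queue. At 10 °C, this diester's signal can fall by around a tenth each hour, probably because it crystallizes. Since the oldest packs are injected last, that loss would pass for decay in the product and shorten the estimated shelf life. Randomizing alone would merely turn it into scatter and low readings. The essential measure is to run the compartment at 20 °C and leave oxidation to an antioxidant.

1. Extract the purée at about 80 mg per mL in 2:1 ethanol:hexane containing 0.1–0.2% butylated hydroxytoluene. Separate the phases with water and hexane, and repeat the hexane extraction.
2. Remove the solvent under nitrogen and store the dry material at −20 °C.
3. Just before loading, add 0.3 mL of methyl tert-butyl ether (MTBE) per 50 mg of sample. Once the residue dissolves, add 0.6 mL of ethanol and filter. Even this solvent may not hold the ester in the cold.
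4. Place the richest extract in the compartment at 20 °C and inject it at once, then every hour for the length of the sequence. From a line of area against hours, calculate percentage drift per hour as 100 × slope / intercept. This check matters because matrices differ and little is known about holding times beyond a day.
5. Should the diester fall while free xanthophylls do not, warm, mix and reinject the vial. If the peak returns, dilute the extracts or raise the MTBE as far as peak shape allows, and test again.
6. With drift removed, determine repeatability and run the samples in random order. Include tenfold dilutions to keep the dominant peak within the detector's range.
7. Regress the natural logarithm of content on months of storage. If the plot is straight, k is the negative of its slope, and the time to 80% retention is ln(1.25) / k.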